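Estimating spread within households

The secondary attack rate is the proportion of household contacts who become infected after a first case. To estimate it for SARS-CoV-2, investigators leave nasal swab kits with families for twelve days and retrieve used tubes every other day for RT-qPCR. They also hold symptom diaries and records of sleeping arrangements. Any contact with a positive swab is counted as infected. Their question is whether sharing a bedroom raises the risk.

A contact who sheds little virus may be counted as uninfected if RNA decays before testing. Such errors lower the attack rate and can blur differences between groups. Treating samples with proteinase K on arrival cannot recover what nasal RNases have already destroyed, so families should receive tubes with the protease already inside.

This is practical because the enzyme is durable even when diluted in water alone. Expect filled tubes to serve for about two weeks at room temperature, and viral RNA to last about three days once the swab is added, probably because the RNases are digested.

Begin by dispensing 1 mL of 0.4 mg/mL proteinase K in nuclease-free water per tube. Avoid Hanks-based medium, which preserves RNA less well in the presence of nasal fluid. Have participants immerse each swab at once. Within three days, warm the tube to 37°C for 30 minutes and then 75°C for 30 minutes. Since nothing needs adding, the lid stays shut throughout, although specimens are considered infectious until inactivation is validated for that tube and heater.

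Next, purify the RNA. Extraction can be omitted, with sample forming up to about two-thirds of the reaction, but the protease must be fully inactivated and Cq values will run two or three cycles later. These specimens are unsuitable for culture or antigen tests.

The evidence for stability is modest and excludes hot or prolonged journeys, so establish local limits. Compare dilutions of old and new enzyme in a one-hour BSA digest, watching the 66 kDa gel band disappear. Then add intact virus at a moderate and a barely detectable level to old and new tubes, with and without pooled nasal fluid. Extract after zero, one and three days at the worst expected temperature, alongside a commercially stabilized reference. At ideal efficiency, RNA loss is 2^ΔCq-fold. Confirm with paired patient swabs.

Finally, divide infected contacts by tested contacts for each sleeping arrangement, allowing for household clustering when comparing them.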